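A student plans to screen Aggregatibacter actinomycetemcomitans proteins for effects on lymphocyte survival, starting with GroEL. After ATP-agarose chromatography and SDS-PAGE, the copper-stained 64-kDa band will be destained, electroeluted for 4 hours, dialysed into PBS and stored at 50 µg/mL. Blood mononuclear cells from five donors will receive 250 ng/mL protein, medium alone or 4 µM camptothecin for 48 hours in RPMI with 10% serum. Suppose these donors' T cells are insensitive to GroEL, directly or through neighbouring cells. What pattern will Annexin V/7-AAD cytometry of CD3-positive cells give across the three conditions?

Let's ask what reaches the cells besides GroEL. The obvious passenger is SDS, which dialysis removes incompletely. Going from 50 µg/mL to 250 ng/mL is a 200-fold dilution, so even if a full 0.1% survived, we would have only 5 µg/mL in the well. Membrane damage generally needs roughly tens of micrograms per millilitre or more, and serum albumin binds much of the detergent. Our actual exposure should be well below that. Copper faces destaining, dialysis and the same dilution, so it is less worrying still.

Could endotoxin come through? Traces might activate monocytes, but affinity purification and band excision should remove most of it, and monocyte activation does not ordinarily kill many resting T cells within 48 hours. It would matter more if we were measuring cytokines.

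We therefore expect GroEL wells to resemble medium alone. Most CD3-positive cells will be negative for both stains, with roughly 5 to 15% Annexin V-positive, depending on donor and handling. Camptothecin should give a clear increase in early apoptotic cells, positive for Annexin V alone, along with some double-positive late apoptotic cells, although killing will be incomplete because most of these T cells are resting.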